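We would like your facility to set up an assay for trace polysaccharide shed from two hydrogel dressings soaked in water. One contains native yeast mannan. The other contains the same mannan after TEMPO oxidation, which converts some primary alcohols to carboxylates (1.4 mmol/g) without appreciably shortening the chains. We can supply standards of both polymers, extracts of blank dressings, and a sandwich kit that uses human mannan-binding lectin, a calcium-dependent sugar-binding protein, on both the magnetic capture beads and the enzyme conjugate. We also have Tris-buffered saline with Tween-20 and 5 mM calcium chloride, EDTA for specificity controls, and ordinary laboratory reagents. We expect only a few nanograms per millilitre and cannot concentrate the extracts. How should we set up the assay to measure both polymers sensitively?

The natural starting point is to run both polymers in your calcium buffer, so let's ask whether the oxidized one would behave. Chain length is preserved, so it should still be long enough to bridge bead and conjugate. Has oxidation destroyed the binding site? From what I know of this lectin, its calcium contacts the sugar's 3- and 4-hydroxyls, whereas TEMPO attacks carbon 6. Also, 1.4 mmol/g is only about one residue in four. Plenty of recognizable mannose should remain, although exposed branches may be disproportionately modified.

Could the carboxylates steal the calcium? At 5 ng/ml they amount to about 7 nM, against 5 mM calcium, so bulk depletion is out.

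Their charge is harder to dismiss. You have turned a weakly charged polymer into a substantial polyanion. This lectin relies on several individually weak contacts, and repulsion from the protein or bead surface could weaken them at both stages of the sandwich. Native mannan might therefore work beautifully while the oxidized material reads as absent. Separate standards would correct a changed slope, but they cannot rescue a signal below background, and you cannot concentrate the samples.

So can we mask the charge without altering the sugars? Acid would protonate the carboxylates, but it would also disable the lectin's calcium site. More sodium chloride would screen them somewhat. Extra calcium seems the better bet, because it associates with carboxylates while supporting lectin binding. Too much might aggregate the polymer or beads, so the useful concentration needs measuring.

I would set up the sandwich with calcium titrated at 5, 10, 20, 50 and 100 mM, held at each level through capture, washes and conjugate binding. Test both polymers at a few nanograms per millilitre in blank dressing extract, adding buffer from concentrated stock. Choose the level that best separates spikes from blanks, with signal abolished by excess EDTA, then read each dressing against its own polymer standard. I am confident about native mannan, but only moderately confident that extra calcium will bring the oxidized form within reach.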